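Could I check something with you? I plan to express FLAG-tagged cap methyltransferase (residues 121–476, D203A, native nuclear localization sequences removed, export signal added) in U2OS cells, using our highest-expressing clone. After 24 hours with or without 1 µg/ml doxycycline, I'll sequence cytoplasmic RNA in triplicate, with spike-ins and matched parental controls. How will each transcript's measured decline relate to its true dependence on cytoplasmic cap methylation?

The highest-expressing clone makes me think about where all that protein goes. At roughly 40 kDa, it is small enough for some to diffuse through nuclear pores, and if it interfered with methylation of new transcripts, you would see losses unrelated to recapping. But that would require enough in the nucleus to compete with the endogenous enzyme. You've removed the import signals and added an export signal, so whatever drifts in should be sent back out. You've also deleted the N-terminal region that recruits the enzyme to transcription sites, making it a poor competitor there. I don't expect nuclear inhibition to shape the result.

What about the rest of the comparison? The parental cells account for doxycycline, and spike-ins added per cell let you see a broad decline that ordinary normalisation would hide. So I'd fit the interaction between cell line and doxycycline, and read that as the effect of inhibiting cytoplasmic cap methylation.

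Transcripts that depend more on it should generally fall further, while independent ones should stay near baseline, apart from downstream responses. I wouldn't expect an exact one-to-one scale, since a dominant negative rarely blocks everything, and slowly turning-over transcripts may still be falling at 24 hours. For direct targets, the decline is a reasonable, probably conservative, measure of dependence, and with triplicates I'd rank them using shrunken fold changes.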